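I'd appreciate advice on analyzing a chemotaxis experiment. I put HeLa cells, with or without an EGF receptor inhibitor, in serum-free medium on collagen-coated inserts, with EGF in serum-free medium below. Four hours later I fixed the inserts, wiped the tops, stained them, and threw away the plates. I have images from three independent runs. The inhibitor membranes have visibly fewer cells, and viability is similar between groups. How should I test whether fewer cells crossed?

Your underside images are the right data for this. Membrane counts can mislead when cells cross and later fall into the lower well, which is mainly a concern in assays lasting a day or more, particularly with serum on top. Yours ran for four hours without serum, leaving little opportunity for that, so go ahead with the standard analysis.

Have a colleague code the filenames so that you score them blind. Count the same number of fields on every insert, using one rule for cells touching the image border and taking care not to mistake pores for cells. Average the fields within each insert, then average the replicate inserts within each run. Because the membranes and magnification are the same throughout, you can compare cells per field directly.

Treat the three runs as your replicates. Plot the paired vehicle and inhibitor means, and report the inhibitor-to-vehicle ratio with a confidence interval. If that analysis supports the drop you see, then with viability comparable you can conclude that the inhibitor reduced crossing toward EGF over four hours.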